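A substance supplied in great excess can change what it was meant only to support. The reductant TCEP, added to protect a succinate transporter, can stop transport at millimolar levels. It probably occupies the substrate's site, making up in numbers what it lacks in affinity, and sound protein looks dead.

Likewise, high-salt washes can make certain antibodies label plant cell walls faintly. The salt probably loosens their hold on wall sugars, so a plentiful target seems scarce. In both cases the sample is blamed for its surroundings.

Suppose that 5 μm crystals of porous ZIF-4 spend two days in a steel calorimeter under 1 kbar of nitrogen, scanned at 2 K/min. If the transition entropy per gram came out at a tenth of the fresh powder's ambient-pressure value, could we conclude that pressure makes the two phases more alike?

The substance in excess here is nitrogen, which can enter the pores. Its effect on the crystals would be misread as an effect of pressure alone. Within hours, far below published collapse thresholds, it raises ZIF-4's subsequent ambient transition by about 50 K, probably through retained gas, and can inactivate over half the mass, partly as a dense polymorph.

The conclusion therefore does not follow. Because the change outlasts the exposure, treat the recovered powder as a new material. Remeasure its ambient transition, and use quantitative diffraction above and below it to find the mass fraction that still transforms. Report entropy per total and per active mass, and compare the pressure runs with this new baseline.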